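Why might a reassuring indicator accompany a failed preparation? Polymer coatings are grown on hydrogel implants to prevent scars. A thick coat wets perfectly, yet can cause more scarring than a bare implant, probably through roughness.

Dried blood spots are lysed to detect malaria DNA. Overnight treatment in hot guanidine improves recovery of human control DNA while, inexplicably, scarce parasite DNA can vanish. Each procedure overshoots its optimum while its indicator keeps improving.

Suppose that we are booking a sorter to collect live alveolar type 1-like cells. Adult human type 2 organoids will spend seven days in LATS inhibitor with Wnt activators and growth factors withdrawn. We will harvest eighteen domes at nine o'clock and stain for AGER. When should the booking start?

The timetable depends on intensive treatment leaving something recoverable, which its indicator cannot guarantee.

| | Overshoot | Indicator | At risk |
|---|---|---|---|
| Implant | Thick coat | Wetting | Healing |
| Blood | Overnight lysis | Human DNA | Parasite DNA |
| Organoid | Withdrawal plus inhibitor | Strong markers | Live singlets |

These organoids can become unhealthy and resist intact dissociation, for unknown reasons, wasting any booking.

Keep the expansion medium complete when adding the inhibitor, starting with 10 µM TRULI. AGER still appears. Reserve thirty minutes for TrypLE, inspecting every four, plus time for a cold quench, a five-minute spin and staining. Rehearse on spare domes to fix the start time, and allow enough sorting time for a mixed, largely transitional culture.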